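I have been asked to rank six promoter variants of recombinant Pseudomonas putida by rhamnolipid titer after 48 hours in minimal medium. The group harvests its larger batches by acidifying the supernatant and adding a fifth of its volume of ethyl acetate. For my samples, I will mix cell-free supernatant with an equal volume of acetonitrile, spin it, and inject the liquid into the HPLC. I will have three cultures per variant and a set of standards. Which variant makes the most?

Does the group's harvest method affect my numbers? When acidic P. putida supernatant is extracted with that little ethyl acetate, the water ends up almost free of rhamnolipid, but only about a quarter to two thirds appears in the clear solvent. A titer calculated from such an extract would be too low. If I were harvesting, I would start at pH 3, save the layer between the liquids, and compare the mass in the solvent with the starting mass.

My samples never go through that step, though. They go from supernatant to acetonitrile treatment to the column, with no transfer into a separate solvent layer. I have no extraction loss to correct and no extraction pH to tune.

The ordinary calculation therefore applies. I will read each concentration from the standard curve, make sure it falls within the calibrated range, and multiply by two for the acetonitrile dilution. Then I will calculate the mean and spread of the three cultures for each variant and rank the variants on those titers as planned.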